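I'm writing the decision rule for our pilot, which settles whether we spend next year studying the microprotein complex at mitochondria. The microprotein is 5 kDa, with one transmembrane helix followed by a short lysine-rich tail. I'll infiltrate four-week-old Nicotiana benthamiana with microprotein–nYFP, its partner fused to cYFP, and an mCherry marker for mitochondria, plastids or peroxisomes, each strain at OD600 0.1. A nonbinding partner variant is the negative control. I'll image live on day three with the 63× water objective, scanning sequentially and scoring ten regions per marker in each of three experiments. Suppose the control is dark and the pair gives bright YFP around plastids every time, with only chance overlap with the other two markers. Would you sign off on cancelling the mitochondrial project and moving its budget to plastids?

Bright YFP around plastids could be chlorophyll fluorescence or marker bleed-through, but sequential scanning and a dark control argue against both. Split YFP can assemble on its own, yet the nonbinding variant addresses that, provided it is expressed. Mitochondria often sit against chloroplasts, but then I would expect more than chance overlap with their marker. So I would believe that these two fusions meet at plastids.

Does that tell me where the native microprotein goes? A single helix followed by a short basic tail looks like a tail-anchored protein. Such proteins are sorted after translation, using the helix's hydrophobicity, the flanking charge and their position at the C terminus. As written, microprotein–nYFP adds a fragment, typically about 18 kDa, directly after that tail. The short tail becomes a long domain over three times the mass of the microprotein, altering the very feature likely to choose between the mitochondrial outer membrane and the plastid envelope.

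A misdirected fusion could still recruit its partner, and the essentially irreversible YFP assembly would hold it there. The nonbinding control would stay dark, and all three experiments would agree because they use the same construct. I don't know that mistargeting will occur, but nothing in this pilot distinguishes it from a real plastid complex.

I would not sign off, and I'm confident that this result alone is too weak to move a year's budget. I would put nYFP on the microprotein's N terminus, leaving its native tail free, and also image an N-terminal fusion to intact fluorescent protein without the added partner, against the same markers. The rule should move the money only if both show plastids and neither shows mitochondria.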